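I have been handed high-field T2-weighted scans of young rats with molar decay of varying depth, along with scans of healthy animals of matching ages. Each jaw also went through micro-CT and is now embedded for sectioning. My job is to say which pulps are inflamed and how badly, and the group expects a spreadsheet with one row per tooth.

My instinct is to call bright horns edematous, but sound horns are routinely bright, and those under moderate caries look much the same. Ranking by peak signal won't rescue me, because even deep unexposed lesions need not raise it.

I'll stage the lesions on micro-CT, keeping scans from before six weeks separate since the apices may be open. Then I'll map how far brightness normally extends at each age and read every carious tooth across neighboring slices.

My spreadsheet needs three categories. Brightness limited to the horn is indistinguishable from normal, although early pulpitis remains possible. Brightness reaching further into the coronal pulp suggests spreading inflammation. A dark patch around an exposure suggests severe inflammation.

To document darkening, I'll divide the maximum pulp intensity beneath the lesion by the maximum deep masseter intensity in that slice. The region must stay small, or nearby bright pulp will supply the maximum.

The accuracy of this reading is unknown. I'll check that sound teeth I have set aside come out negative, then compare my categories with histology.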